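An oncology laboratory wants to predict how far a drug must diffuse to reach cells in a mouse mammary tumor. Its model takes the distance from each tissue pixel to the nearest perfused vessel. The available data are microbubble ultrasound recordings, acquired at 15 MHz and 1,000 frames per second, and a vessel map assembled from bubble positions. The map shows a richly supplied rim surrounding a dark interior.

Every missed vessel can lengthen the calculated distances, so begin with how vessels enter the map.

A filtered frame contains bright rim bubbles, dim interior bubbles, residual tissue and noise. Suppose the software retains the K strongest peaks. If B rim peaks and F false peaks outshine the interior bubbles, the places left for those bubbles number

max(0, K − B − F).

The expected bubble count ignores F. Thus K can exceed that count and still leave no places. If this happens in every frame, a perfused interior disappears however long you record.

This mechanism is inferred, with little direct evidence, but it supplies its own test. If frames reach K, remove that restriction alone and reconstruct again. Coherent interior vessels exceeding the background in an avascular standoff reveal a processing loss.

Removing K also accepts more false peaks, which would shorten the distances artificially. A usable map therefore requires reducing false peaks before localization.

1. Motion spreads tissue signal, so register frames by phase correlation.
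2. Tissue dominates the leading singular components, so decompose blocks of about 800 frames and reject components up to the singular value curve's first inflection.
3. If tissue survives, high-pass near 50 Hz. The Doppler relation gives v = c × cutoff / (2 × transmit frequency), with c the sound speed. Axial flow below about 2.5 mm/s is suppressed, so reduce the cutoff for sluggish vessels.
4. Noise remains, so measure the intensity standard deviation in a representative avascular area and subtract it everywhere.
5. Opposing flows overlap, so split them by temporal frequency sign and handle each independently.
6. Fit Gaussian point spread functions, starting at 3 × 3 pixels and comparing sizes, without a routinely reached K.
7. Noise seldom persists, so link by optimal assignment and require 10 consecutive frames.

Calculate distances once the background is nearly clear, the beds are distinguishable and counts are plausible unaided. An interior that remains dark is only unreconstructed until filtering, plane, sensitivity and perfusion have been examined.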